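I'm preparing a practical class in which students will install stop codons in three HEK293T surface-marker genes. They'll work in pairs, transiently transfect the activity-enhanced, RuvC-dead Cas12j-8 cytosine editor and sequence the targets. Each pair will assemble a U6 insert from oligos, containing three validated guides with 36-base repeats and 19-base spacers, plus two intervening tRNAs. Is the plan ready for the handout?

One assumption would pass straight to your students: that a function lost in the test tube must be replaced in the cell. Purified systems omit most of a cell's contents, so they can overstate what you have to supply.

Your tRNAs replace the array processing that requires RuvC in vitro. They stretch a roughly 172-base insert to about 312, meaning more oligos and junctions for beginners. Yet in HEK293T cells this editor does about as well with repeats alone between three spacers as with single guides, although nobody knows why.

Rewrite the insert as three repeat-spacer units and a terminator, omitting tRNAs and ribozymes. Since few spacer sets have been tried, rehearse yours against the single guides and their mixture, with editor and total guide DNA matched. Print the bare design if it equals the mixture within replicate variation, and revisit processing elements only if it underperforms.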